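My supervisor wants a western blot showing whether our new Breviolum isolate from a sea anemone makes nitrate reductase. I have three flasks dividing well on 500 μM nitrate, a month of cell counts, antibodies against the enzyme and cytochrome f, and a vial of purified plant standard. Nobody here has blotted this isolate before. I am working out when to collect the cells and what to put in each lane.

Most people would spin down the flasks today, reasoning that cells living on nitrate must be full of the enzyme. But such cultures often give faint or empty lanes, which I could mistake for a failed blot or an inability to use nitrate. I need to catch hungry cells just after refeeding.

I will save a replete sample from each flask and move the rest into nitrogen-free medium for four days. After taking a baseline, I will split each among 500 μM nitrate, 500 μM ammonium and no nitrogen, all at about 150 μmol photons per square metre per second. Darkness or stray ammonium would weaken the nitrate response. I will collect at three and six hours and process immediately. Those timings rest on very few strains, so my first run is a pilot.

I will divide the background-corrected 110 kDa band by cytochrome f. If the plant standard is blank, I will fix the blot. If it works but the nitrate-refed lanes are blank, I will check induction, extraction and antibody recognition. Peptide competition will test any band's identity.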